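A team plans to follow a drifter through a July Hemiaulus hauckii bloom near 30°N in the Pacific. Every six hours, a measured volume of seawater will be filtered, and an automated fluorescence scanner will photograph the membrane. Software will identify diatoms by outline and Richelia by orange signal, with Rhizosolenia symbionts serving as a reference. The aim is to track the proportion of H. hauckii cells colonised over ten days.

**Question 1. If the reference is bright but H. hauckii looks vacant, is colonisation low?**

It could still be almost complete. Richelia in this host can fluoresce the same red as chloroplasts and be obscured by the membrane, while Richelia in Rhizosolenia remains orange. The scanner shares a human observer's blind spot.

**Question 2. How should the team measure colonisation?**

They should net living chains gently at each sampling and place them in seawater on glass. After counting cells from many chains, they should lightly crush them under the coverslip and separate the contents. Under epifluorescence that admits red, any trichome with a terminal heterocyst makes its host positive. Negatives require dispersed contents, and unreadable cells are recorded apart. Prevalence is the number positive divided by the number scored.

**Question 3. What can the scanner still contribute?**

It supplies hosts per litre, which the team multiplies by prevalence and mean heterocysts per positive host to get heterocysts per litre. Whether different optics or membranes would reveal the red symbionts is unknown, so any new scanner setting needs checking against crushed cells.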